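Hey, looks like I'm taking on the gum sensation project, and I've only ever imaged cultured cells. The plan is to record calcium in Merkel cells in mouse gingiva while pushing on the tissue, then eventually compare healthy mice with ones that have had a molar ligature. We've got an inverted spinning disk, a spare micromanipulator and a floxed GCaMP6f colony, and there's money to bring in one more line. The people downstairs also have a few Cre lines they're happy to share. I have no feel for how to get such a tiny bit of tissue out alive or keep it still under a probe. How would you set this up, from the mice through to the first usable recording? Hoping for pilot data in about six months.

I'd cross VGLUT3-Cre to your GCaMP6f mice now, asking downstairs before buying. K14-Cre and, in oral tissue, Atoh1-CreERT2 can label mostly non-Merkel cells, which also respond to pressure. Labeling varies, so check that your cross's GFP-positive cells stain for the Merkel marker K8. In gingiva, analyze only clustered cells, individually, since scattered ones often aren't Merkel cells. VGLUT3-Cre also labels some nerves.

While breeding, practice on spare mice and locate Merkel cells by K8 staining. Remove the palatal gingiva with adjoining palate as a handle, in cold oxygenated saline. Peel the epithelium after dispase (about 2 mg/mL, 2 to 3 hours, room temperature).

Anchor it basal side down on coverglass under a slice harp, perfuse, and image at 20 Hz. Press from above with a polished glass probe in 5 to 10 µm steps, finishing with 75 mM KCl to confirm viability, since many healthy cells won't respond to pressing.

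Aim for healthy recordings by month five, starting on the flat palate behind the rugae. Ligated tissue may peel poorly, so try unpeeled slices there.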